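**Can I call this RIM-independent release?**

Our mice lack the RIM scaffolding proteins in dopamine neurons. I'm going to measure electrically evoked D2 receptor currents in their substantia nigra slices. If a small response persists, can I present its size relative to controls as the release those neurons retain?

**Best answer:** Test it first. In nigral slices from mice lacking Munc13 release proteins in dopamine neurons, the α2 adrenergic agonist UK14,304 reversibly halves this current, while controls lose about a sixth, probably through suppression of norepinephrine axons. Should RIM mutants behave similarly, you could overstate their release.

In several cells per genotype, average three peaks at baseline, after eight minutes of 1 µM UK14,304, and after eight minutes of the antagonist idazoxan (1 µM). If nothing falls, keep your ratio. If it falls irreversibly, run vehicle. If it recovers, report baseline and drug-resistant amplitudes.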